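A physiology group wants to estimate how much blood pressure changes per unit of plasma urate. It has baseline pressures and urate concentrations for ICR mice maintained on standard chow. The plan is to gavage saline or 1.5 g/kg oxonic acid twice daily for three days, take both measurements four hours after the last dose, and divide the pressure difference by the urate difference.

The desired slope is b = ΔP/ΔC, where P is pressure and C is urate concentration. As ΔC approaches zero, the estimate becomes meaningless, so begin with what determines C.

In a simple steady state, production R balances removal by uricase, with clearance U, and by excretion, with clearance E. Thus C = R/(U + E). Inhibiting a fraction f of uricase gives

C(treated)/C(saline) = (U + E)/[(1 − f)U + E].

The fraction f depends on absorption and time since dosing, so it cannot be scaled from injected doses. A borrowed ratio requires matching species, strain, route, dose, duration, purine intake and sampling time. For the planned regimen, inhibition appears incomplete and the ratio can be near one. The procedure follows from this.

1. Make ΔC measurable. Adding 1.5 g/kg inosine per dose increases R, though C reaches only about 120 µM. Alternatively, oral potassium oxonate alone at 250 mg/kg daily for seven days can increase C in Kunming mice. Check for its associated kidney injury, which could itself alter pressure.

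2. Determine ΔC locally, because evidence is sparse and inconsistent between laboratories. Pilot saline and inhibitor, with inosine and combination groups if relevant. Since f changes with time, sample near one, two, four and eight hours.

3. Cancel the inhibitor's background effects. With inosine, calculate both differences as combination minus inhibitor alone, and inspect inosine alone for independent pressure effects.

4. Quantify both terms of ΔC. Standards should reach below saline and inhibitor-only values and initially up to about 300 µM for the combination (1 µg/mL = 5.95 µM). Refine them from the pilot.

5. Prevent measurement bias. Dilute plasma immediately in ice-cold 5% perchloric acid and read it within a day. Use fresh stock near 0.5 mg/mL, as alkaline 5 mg/mL stock can crystallize with extended refrigeration.

6. Match exposure to outcome. Record pressure while urate is elevated, since it subsides over one to three days, and confirm tissue urate before proposing a tissue mechanism.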